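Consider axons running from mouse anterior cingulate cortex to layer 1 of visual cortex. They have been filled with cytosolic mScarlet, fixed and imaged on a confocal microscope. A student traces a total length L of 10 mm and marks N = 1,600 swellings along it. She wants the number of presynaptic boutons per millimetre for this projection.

Fluorescence from a fill follows axonal volume, which corresponds only loosely to synapses. Let the true density be D, so that the traced axons contain D × L presynaptic sites.

Only a fraction s appear as marked swellings, with the rest lying between them. Synaptic swellings therefore number s × D × L.

Of the N marks, only a fraction p are synaptic. The others are mitochondrial bulges or hollow thickenings, which overlap boutons in size. Synaptic swellings therefore also number p × N.

Equating these expressions gives

**D = p × N / (s × L).**

Her raw 160 per mm equals D only if p equals s, which nothing guarantees. Neither fraction is a known constant, and results vary between labs. She should match her axons in volume electron microscopy, scoring swellings for p and searching shafts for s, then combine their uncertainties with resampling of axons or animals.

Otherwise, she should report 160 varicosities per mm with a stated sensitivity range. Assuming p = 0.55–0.95 and s = 0.7–1, D spans roughly 90–220 per mm.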